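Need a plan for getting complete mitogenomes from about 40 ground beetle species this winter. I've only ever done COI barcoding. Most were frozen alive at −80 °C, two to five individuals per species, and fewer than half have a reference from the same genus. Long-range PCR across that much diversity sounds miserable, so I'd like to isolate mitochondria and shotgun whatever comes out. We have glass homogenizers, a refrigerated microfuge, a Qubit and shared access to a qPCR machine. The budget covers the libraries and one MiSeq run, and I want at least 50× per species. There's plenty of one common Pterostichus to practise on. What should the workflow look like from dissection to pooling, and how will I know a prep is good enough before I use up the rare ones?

I'd use crude enrichment. A MiSeq v3 2 × 300 run gives roughly 250 Mb per species, so even 1% mitochondrial reads yields 150×.

1. Dissect thoracic and leg muscle cold, avoiding gut. Keep vouchers and backup tissue.
2. Dounce ten strokes in 1 mL cold 250 mM sucrose, 10 mM Tris, 1 mM EDTA, pH 7.4.
3. Clear twice at 600 × g for 5 minutes, then at 6,000 × g for 10 to remove lingering nuclear material. Pellet mitochondria from that supernatant at 13,000 × g for 10. Skip DNase, since freezing makes mitochondria leaky.
4. Extract, Qubit and make individually indexed, low-input libraries.
5. Pool equimolarly, assemble de novo and check against your barcodes.

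First compare three frozen Pterostichus preps with total DNA by COI qPCR, using amplicon standards. Beetles may need different forces, so assay the 6,000 × g pellet too, slowing that spin if it costs too much mtDNA. Proceed if final pellets consistently exceed 1% mtDNA (about 550,000 copies/ng). If total DNA passes too, skip isolation.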